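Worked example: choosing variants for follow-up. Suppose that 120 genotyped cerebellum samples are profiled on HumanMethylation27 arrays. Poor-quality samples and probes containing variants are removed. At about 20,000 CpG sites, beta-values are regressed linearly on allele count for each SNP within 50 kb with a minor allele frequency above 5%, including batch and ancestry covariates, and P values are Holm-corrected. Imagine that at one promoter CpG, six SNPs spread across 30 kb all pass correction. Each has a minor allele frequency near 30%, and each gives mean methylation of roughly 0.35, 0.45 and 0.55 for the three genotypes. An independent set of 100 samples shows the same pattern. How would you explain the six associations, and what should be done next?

Let's start with what the six SNPs have in common. They lie within 30 kb, have nearly the same allele frequency, and each adds about 0.10 to methylation per allele. That is what we expect if their alleles travel together on one haplotype, so that each regression sorts almost the same people into the same three groups. Replication supports the association, but it cannot separate the SNPs if the new samples carry the same haplotype.

Could fitting a straight line to a bounded proportion mislead us? That matters near zero or one, where effects compress and variance shrinks. Our means run from 0.35 to 0.55, where the logit is almost linear. Transforming them gives about −0.62, −0.20 and 0.20, still evenly spaced, so we would reach the same conclusion.

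We might also wonder whether the haplotype carries a variant that alters probe binding. Since probes containing variants were removed, we would need an overlooked variant at roughly 30% frequency within that short sequence, which is unlikely.

So we most likely have one real cis methylation QTL, tagged six times through linkage disequilibrium. Next we calculate pairwise r² and refit each SNP with the lead SNP as a covariate. We expect the other five associations to vanish, while any that persists would suggest a further signal. We then impute or sequence the region and fine-map it, since the causal variant may be untyped. We carry this forward as one locus, using regulatory annotation and allele editing to separate candidates that the genetics cannot distinguish.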